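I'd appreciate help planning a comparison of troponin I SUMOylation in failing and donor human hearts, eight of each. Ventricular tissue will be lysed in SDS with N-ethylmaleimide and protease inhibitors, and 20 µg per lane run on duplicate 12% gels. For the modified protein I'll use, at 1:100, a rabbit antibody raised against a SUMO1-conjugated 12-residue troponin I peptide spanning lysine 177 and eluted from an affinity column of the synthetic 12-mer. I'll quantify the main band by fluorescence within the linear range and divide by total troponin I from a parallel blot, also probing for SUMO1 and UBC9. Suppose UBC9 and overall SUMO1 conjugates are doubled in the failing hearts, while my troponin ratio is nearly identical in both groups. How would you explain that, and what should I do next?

More UBC9 need not increase modification of every substrate, but before reaching for biology I would ask what this antibody recognises. The immunogen contained ordinary troponin I sequence, and the column, as you describe it, carries the 12-mer without SUMO. Keeping the eluate therefore selects antibodies that bind unmodified troponin I, while those requiring the SUMO junction flow through.

That matters because usually only a small fraction of a protein is SUMOylated, so the unmodified form would dominate your main band. You would be dividing total troponin I by total troponin I, which gives a constant ratio whatever happens to SUMOylation. Band position offers a quick check: unmodified cardiac troponin I runs at roughly 24–28 kDa, whereas a SUMO1 conjugate should run near 40–45 kDa.

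Before using more heart tissue, blot unmodified and in vitro SUMOylated recombinant troponin I side by side, and test competition with the unmodified peptide. For a specific reagent, deplete the original serum against both the plain peptide and free SUMO1, then purify on the conjugate. Alternatively, immunoprecipitate troponin I from diluted, denatured lysates and blot for SUMO1, confirming that the shifted band disappears with SENP1 treatment after N-ethylmaleimide removal.

The flat ratio most likely reflects an antibody reporting unmodified troponin I. Whether its SUMOylation changes in failure remains open, so repeat the comparison by measuring the verified, shifted conjugate.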